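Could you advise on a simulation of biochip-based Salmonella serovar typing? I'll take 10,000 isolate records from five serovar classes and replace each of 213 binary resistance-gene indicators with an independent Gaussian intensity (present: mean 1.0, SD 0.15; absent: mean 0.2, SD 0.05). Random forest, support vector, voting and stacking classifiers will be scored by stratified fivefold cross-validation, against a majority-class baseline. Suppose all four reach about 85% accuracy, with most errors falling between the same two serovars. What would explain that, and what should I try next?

Let's draw the two intensity distributions, one at 0.2 with SD 0.05 and one at 1.0 with SD 0.15. A threshold at 0.4 sits four standard deviations from each, so we miscall about three indicators in 100,000. Across 213 genes, only about 0.7% of isolates have even one wrong call, and most of those calls will not affect the serovar prediction.

Could our chosen means and noise be setting the accuracy? For noise to explain a 15% error rate, the distributions would need to overlap far more. Here the intensities preserve essentially all the binary information, so cleaner signals or modest changes in the settings should barely move the score. A real chip with cross-hybridisation could do worse, but that would be a separate source of error.

Could the classifiers be the limit? They have 8,000 training records per fold, and forests and support vector machines work quite differently, yet they stumble on the same pair and combining them adds nothing. That points to the inputs. Resistance genes often travel on mobile elements shared between serovars, and susceptible isolates may carry almost nothing distinctive. If two isolates have the same profile but different labels, independent noise cannot help us separate them.

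So the likeliest explanation is that those two serovars share resistance profiles, putting the ceiling for this panel near 85%, which we should read against the majority baseline and per-class recall. Next we rerun the same folds on the original binary data, expecting nearly the same score. We then group identical profiles and count the isolates outside each group's majority serovar, which gives a minimum error for these records, and check whether the mistakes concentrate in those mixed groups. If they do, we should add markers that distinguish the pair, such as O-antigen genes, fliC and fljB alleles or lineage-specific loci, since further model tuning will gain little.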